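A hasty reader, seeing a shortened protein fail to bind its 14-3-3 partner in cells, would decide that its affinity was gone. Yet the same motif, synthesised with its phosphate attached, usually binds only moderately worse. The missing residue also helps a kinase add that phosphate. Where one residue serves two processes, a combined defect can pass for a single severe one.

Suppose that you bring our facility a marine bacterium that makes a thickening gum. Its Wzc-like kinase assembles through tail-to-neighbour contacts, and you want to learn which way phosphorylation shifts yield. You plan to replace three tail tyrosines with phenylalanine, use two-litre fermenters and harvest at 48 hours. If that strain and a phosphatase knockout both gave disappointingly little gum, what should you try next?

We would first ask what else those residues do, because editing a shared part can disable several things at once. Your tyrosines resemble the deleted residue: you would be aiming at phosphorylation, but may also weaken assembly. You could then decide that gum production needs phosphate turnover when it doesn't.

Replacing more tyrosines won't resolve this. In a related kinase, phenylalanine acts like phosphorylation rather than its absence, probably by removing a hydroxyl that holds the next subunit. Your species may or may not do likewise.

The binding problem is untangled by supplying the phosphate chemically, whereas you need to withhold it from an intact tail. Change the kinase's Walker A lysine to alanine, in both the parent and the phosphatase knockout. Send us all four strains for gum measurement and blots of kinase and phosphotyrosine. If both new strains yield similarly and outproduce the parent, phosphorylation is inhibitory, and the phenylalanine strain should not be called an unphosphorylated mimic.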